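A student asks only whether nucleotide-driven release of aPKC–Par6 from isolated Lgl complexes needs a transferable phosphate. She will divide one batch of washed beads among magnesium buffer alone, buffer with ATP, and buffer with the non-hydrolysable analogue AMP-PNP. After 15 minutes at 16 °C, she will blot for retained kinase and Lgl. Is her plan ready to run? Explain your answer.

Model answer: Spontaneous leaching from the beads is the obvious worry, but the buffer-only tube accounts for it.

The complex has also been purified, and purification can remove weakly bound components. This misleads when the question concerns a step that depends on them. Isolated aPKC–Par6–Lgl probably lacks most of its ADP, so ATP alone releases about 80% within minutes. Measuring stimulation by Cdc42 and Crumbs, which appear to accelerate ADP departure, therefore requires Mg-ADP preloading followed by a cool reaction with modest ATP.

Her pockets may well be empty too, but she asks what an incoming nucleotide must do once bound. A vacant pocket admits either nucleotide, and cannot make AMP-PNP a phosphate donor. She should run the plan unchanged, normalise kinase to Lgl, and compare both nucleotides with buffer, expecting release with ATP and no substitution by AMP-PNP.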